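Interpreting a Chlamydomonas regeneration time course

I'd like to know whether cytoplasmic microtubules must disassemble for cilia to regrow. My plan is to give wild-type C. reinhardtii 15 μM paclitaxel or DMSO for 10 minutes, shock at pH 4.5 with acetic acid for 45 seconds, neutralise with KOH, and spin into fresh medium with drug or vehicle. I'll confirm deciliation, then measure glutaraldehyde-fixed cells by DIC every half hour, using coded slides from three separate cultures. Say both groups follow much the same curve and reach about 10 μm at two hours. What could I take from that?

Your inference depends on paclitaxel holding the cytoplasmic microtubules together, so I'd first ask whether the exposure is enough. Matching curves would say little if the drug barely reached its target. However, Chlamydomonas microtubules respond to micromolar paclitaxel, the drug is lipophilic and binds polymer quickly, and you supply it throughout recovery. Although algae need more than cultured animal cells, 15 μM is a reasonable working dose, and outright failure seems unlikely.

The acid shock deserves a thought too, because the acidification and calcium influx can themselves depolymerise cytoplasmic microtubules. To mislead you, that brief pulse would have to strip the pretreated cells nearly as thoroughly as the controls. Paclitaxel opposes calcium-induced disassembly, so I'd expect much of the array to persist, though some turnover could continue. DIC won't show this, so fix some cells for tubulin immunofluorescence before the shock, just after it and early in regrowth to document the protection.

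I would take overlapping curves reaching about 10 μm as showing that cilia regenerate at an essentially normal rate in paclitaxel, with the likeliest reading being that wholesale disassembly of cytoplasmic microtubules is unnecessary. That makes sense, since the cells hold a reserve of ciliary precursors and make new tubulin after deciliation. The staining would let you state directly that regrowth occurred with the array intact. Keep the claim to bulk disassembly, as limited local turnover or a delay of a few minutes could escape this experiment.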